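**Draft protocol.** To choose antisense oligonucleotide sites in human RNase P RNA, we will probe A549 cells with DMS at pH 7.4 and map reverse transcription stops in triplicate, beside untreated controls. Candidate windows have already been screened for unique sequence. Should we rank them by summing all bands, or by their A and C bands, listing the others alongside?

**Comments.** Off-target pairing is the obvious concern, but your sequence screen addresses it.

Summing assumes that every band measures the same property. When a cell changes some bases without changing their sequence letters, intensity can reflect chemical identity as well as exposure.

Pseudouridine appears to react with DMS more readily than uridine, so a window containing one could outrank an equally open neighbour. Choose the second option, and treat reproducible U stops as possible pseudouridines. The evidence is sparse and mixed across labs, so verify them.

1. Rank on A and C, displaying reproducible U and G stops separately.
2. Treat about 30 micrograms of DMS-free total RNA with 0.17 M CMCT in urea-bicine-EDTA near pH 9 for 10 minutes at 37 °C.
3. Precipitate, then incubate in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4, for four hours at 37 °C.
4. Map beside a no-CMCT control, and annotate doubly positive sites as probable pseudouridines.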